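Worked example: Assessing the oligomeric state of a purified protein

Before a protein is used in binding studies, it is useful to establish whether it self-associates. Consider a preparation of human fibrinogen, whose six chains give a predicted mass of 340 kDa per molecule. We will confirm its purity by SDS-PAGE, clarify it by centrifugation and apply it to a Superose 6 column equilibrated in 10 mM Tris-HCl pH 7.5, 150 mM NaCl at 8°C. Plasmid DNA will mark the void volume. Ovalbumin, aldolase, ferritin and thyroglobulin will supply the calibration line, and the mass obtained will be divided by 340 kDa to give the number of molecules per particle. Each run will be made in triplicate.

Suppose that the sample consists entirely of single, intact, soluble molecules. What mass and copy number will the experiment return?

The column separates particles by hydrodynamic size, so converting elution volume to mass assumes that the sample is about as compact as the standards. Your four standards are broadly globular, whereas fibrinogen is a rod about 45 nm long, with small nodules joined by coiled coils and with flexible αC extensions.

To be mistaken for a dimer, a monomer needs a Stokes radius only about 26% larger than that of a globular protein of the same mass. A globular 340 kDa protein would have a radius of roughly 6 nm, while fibrinogen's is about 10 to 11 nm. That exceeds even thyroglobulin, at about 8.5 nm and 669 kDa. Scaling from thyroglobulin by the cube of the radius gives roughly 1.1 to 1.4 MDa. Rods can elute somewhat later than their Stokes radius predicts, and you would be extrapolating beyond your largest standard, so the exact figure is uncertain. Neither qualification comes close to restoring 340 kDa.

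A particle this large might also raise concern about exclusion from the pores, but Superose 6 fractionates globular proteins up to about 5 MDa. Fibrinogen should therefore give a clean peak after the plasmid marker, which will make it look convincingly like a defined oligomer. SDS-PAGE would not expose the mistake, since it would dissociate a noncovalent oligomer anyway.

Expect the peak to elute ahead of thyroglobulin, returning an apparent mass of roughly 1 MDa or somewhat more and a copy number of about three to four, even though every particle is a single molecule. To obtain the true values of 340 kDa and one copy, add multi-angle light scattering to the column or use sedimentation equilibrium. Alternatively, calibrate the column in Stokes radius and combine that with a measured sedimentation coefficient.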